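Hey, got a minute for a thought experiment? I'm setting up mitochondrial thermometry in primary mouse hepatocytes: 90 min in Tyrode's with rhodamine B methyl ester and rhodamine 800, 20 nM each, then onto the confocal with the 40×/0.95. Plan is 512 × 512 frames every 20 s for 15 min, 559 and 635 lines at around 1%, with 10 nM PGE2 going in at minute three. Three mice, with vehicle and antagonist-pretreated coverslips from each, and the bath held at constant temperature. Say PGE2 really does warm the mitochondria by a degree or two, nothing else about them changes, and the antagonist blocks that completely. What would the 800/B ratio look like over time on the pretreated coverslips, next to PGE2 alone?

I'll start with the dyes, which are both cations that accumulate in mitochondria according to membrane potential. They could leak or be pumped out, but with potential unchanged and 90 minutes of loading, I expect steady levels provided they stay in the bath. If you wash them out, unequal efflux could add a slope to every group.

Next comes the light. Warming dims rhodamine B methyl ester by roughly 2–3% per degree, while rhodamine 800 barely responds, so 800/B rises. Could bleaching compete? It would need to differ between the dyes by a few percent. About 45 frames at 1% power is a light exposure, and exchange with the bath replaces bleached dye, so I expect less than that. It would also start before minute three and appear in the vehicle trace, making it easy to recognise.

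So I expect the pretreated coverslips to stay essentially flat through the addition and out to 15 minutes, tracking vehicle. PGE2 alone should share that baseline, then rise after minute three by roughly 2–6% as the mitochondria warm, staying elevated for as long as they remain warmer.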